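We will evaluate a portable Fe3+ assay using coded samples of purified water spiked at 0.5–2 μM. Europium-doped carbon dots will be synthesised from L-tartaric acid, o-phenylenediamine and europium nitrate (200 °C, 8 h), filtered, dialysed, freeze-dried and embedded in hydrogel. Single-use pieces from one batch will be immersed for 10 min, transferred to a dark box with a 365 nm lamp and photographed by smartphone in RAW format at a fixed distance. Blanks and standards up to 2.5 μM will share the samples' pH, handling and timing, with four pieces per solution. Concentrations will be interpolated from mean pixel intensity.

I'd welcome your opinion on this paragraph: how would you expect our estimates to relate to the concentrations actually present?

Interpolation works if a given iron concentration dims a sample piece as much as it dims a standard piece. Here both use one hydrogel batch with the same pH, immersion time and imaging geometry, and purified water brings no competing quenchers or colour. RAW capture avoids automatic tone processing, and the 0.5–2 μM samples lie within the calibrated range.

One possible concern is that the 365 nm lamp bleaches the dots, producing dimming that resembles quenching. To bias the estimates upward, however, the samples would need appreciably more irradiation than the standards. Each piece is used once and photographed on the same schedule, so there is no accumulating exposure. Bleaching during a brief photograph should be slight, and whatever occurs is already included in the calibration.

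Fe3+ can also hydrolyse or adsorb to vessel walls at micromolar levels, reducing the amount reaching the dots. This would matter if aged samples were compared with fresh or more acidic standards. With pH, handling and timing matched, the available fraction should be similar in both. The same reasoning covers incomplete diffusion into the gel in ten minutes: it may reduce the response without shifting the estimates systematically.

The remaining limit is the size of that response relative to variation in gel thickness and illumination. The paragraph does not give the slope, so exact precision cannot be predicted, but the blanks and standards will show it directly. Such variation adds scatter, and averaging four pieces roughly halves its independent component.

With exposure settings held constant, the estimates should track the concentrations actually present, with recoveries centred near 100% and no built-in tendency to read high or low. Relative scatter will probably be greatest at 0.5 μM. The design is sound for establishing performance in spiked purified water.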